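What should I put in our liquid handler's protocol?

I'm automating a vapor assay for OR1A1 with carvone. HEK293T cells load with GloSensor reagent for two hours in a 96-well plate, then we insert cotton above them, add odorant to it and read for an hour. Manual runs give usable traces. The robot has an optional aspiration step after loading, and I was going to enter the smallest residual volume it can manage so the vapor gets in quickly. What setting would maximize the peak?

Set it to leave 50 µL, or load in 50 µL and skip aspiration. Faster entry sounds helpful, but the net effect of a thinner layer is a smaller response. At 20 µL, plan on roughly a threefold drop. Drying, osmotic stress and loss of reporter substrate are all plausible reasons, and it isn't known which dominates. None appears in a diffusion estimate.

Next, verify that every channel leaves the same amount. A tip that takes too much can create a row of apparently poor responders.

Treat 50 µL as a starting value, since support for it is narrow and more might be better. Have the robot prepare 20, 30, 40, 50 and 60 µL wells, provided the cotton clears the liquid, with unstimulated partners for each. Subtract the partner's trace point by point, divide by the peak difference at 50 µL and multiply by 100. Choose from the peaks of three or more independent runs. Also put forskolin on the cotton in a few wells. It isn't volatile, so a response warns you that liquid is getting through.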